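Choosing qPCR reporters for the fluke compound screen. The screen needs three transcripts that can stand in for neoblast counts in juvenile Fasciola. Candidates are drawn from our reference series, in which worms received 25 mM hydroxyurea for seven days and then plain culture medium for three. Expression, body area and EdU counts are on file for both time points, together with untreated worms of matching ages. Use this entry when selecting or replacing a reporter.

1. Divide each readout by its age-matched control, because untreated worms keep developing.
2. Judge recovery by EdU. After this regimen, expect growth to resume while labelled nuclei stay scarce. Supporting evidence is limited, so check the counts.
3. While labelling stays low, choose transcripts that fall and remain low with nanos and argonaute. Selecting for rebound could leave the screen reporting growth or stress relief.
4. Require rebound only at a dose proven to let labelling return, because a neoblast transcript is expected to follow its cells.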